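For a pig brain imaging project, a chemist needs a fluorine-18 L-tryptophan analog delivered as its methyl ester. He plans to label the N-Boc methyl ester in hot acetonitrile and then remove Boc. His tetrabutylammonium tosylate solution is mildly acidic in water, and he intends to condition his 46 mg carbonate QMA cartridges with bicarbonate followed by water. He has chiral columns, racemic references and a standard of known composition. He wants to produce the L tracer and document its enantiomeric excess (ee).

**1. Which decision will most affect the ee?**

The choice of precursor is likely to dominate. Base removes the alpha proton of a Boc methyl ester so readily that he should expect an almost even mixture of enantiomers. A Boc tert-butyl ester loses much less, and an N-trityl tert-butyl ester can survive even hydroxide with its configuration intact. Bulk probably hinders access to the proton, and trityl should make it less acidic than Boc does.

Because he needs a methyl ester, he could label the trityl tert-butyl compound, deprotect it and esterify afterward. Alternatively, he could try an N-trityl methyl ester. Both routes require validation, especially as the ranking is tentative and comes from tyrosine derivatives.

**2. Why is his mild eluent insufficient, and how should he use it?**

The pH in the bottle is misleading because tosylate exchanges with basic anions on the resin. It therefore protects a Boc methyl ester only slightly better than hydroxide. Bicarbonate conditioning pushes the eluate's pH higher than water alone does, although aqueous pH only hints at behavior in acetonitrile.

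He should rinse with 2 mL of water, load the fluoride, and wash with 0.5 mL of anhydrous methanol. Next, he elutes with 4 mg of the tosylate salt in 0.5 mL of methanol and evaporates at 60 °C for 5 minutes under reduced pressure and argon. He adds precursor in 0.5 mL of anhydrous acetonitrile and starts with 5 minutes at 85 °C.

**3. How does he establish whether configuration survived?**

After showing that the racemates resolve, he calculates ee = 100 × (S − R)/(S + R) from the peak areas of both precursor and product. If the esters coelute, he hydrolyzes a sample in 6 M HCl at 120 °C for 10 minutes, neutralizes it, and uses a teicoplanin column. His known standard must undergo identical treatment, which also reveals whether hot acid damages the indole. A large drop during labeling calls for different protecting groups before any adjustment of elution.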